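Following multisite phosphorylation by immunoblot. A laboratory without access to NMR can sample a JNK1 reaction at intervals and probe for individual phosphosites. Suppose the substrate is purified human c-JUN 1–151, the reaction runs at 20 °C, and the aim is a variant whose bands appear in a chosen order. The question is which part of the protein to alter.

Most people would slide the docking motif toward the late sites, expecting tethering to speed them up. In this substrate, T91 and T93 stay slow after that change. Local sequence matters more than downstream distance, and S63 and S73 keep their lead when moved farther out. Orientation does matter, because sites on the motif's N-terminal side are strongly suppressed.

Agreement between laboratories is incomplete, so establish the behavior of your own material. Prepare the original protein and a version with the two site-bearing segments exchanged, flanks intact and both C-terminal to the motif. Validate each antibody on both proteins, since rearrangement can disturb an epitope. Start parallel reactions and quench samples at closely spaced early times and several later ones.

Divide each signal by that of a fully phosphorylated standard of the same construct, staying within the linear range. Compare half-times, as raw brightness differs between antibodies. When the lead moves with the segment, engineer whole segments. When it remains at one position, engineer the spacing. When it shifts only partly, engineer both.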